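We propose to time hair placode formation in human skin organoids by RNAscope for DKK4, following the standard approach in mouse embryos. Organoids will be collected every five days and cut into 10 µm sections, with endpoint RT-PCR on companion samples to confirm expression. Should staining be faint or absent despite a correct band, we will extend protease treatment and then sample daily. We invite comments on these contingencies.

**Review:** Poor probe penetration is the usual objection to organoid staining, but thin sections remove it. My concern is that both contingencies assume a marker from one species must be there to find in another. A structure can keep its shape and its signalling pathway across species without keeping every target gene. Nor does a PCR band promise a stain, since amplification reveals transcripts too rare to see in sections. You could therefore spend months adjusting digestion and timing, and then reject organoids that were making placodes all along.

In uncultured human fetal skin, DKK4 is essentially undetectable in situ, even though the placodes express other WNT targets. This is unexplained, and whether it extends to organoids needs checking. Culture alone induces weak expression in fetal skin, so a faint organoid signal would not establish a placode either.

I would replace both contingencies. First, stain the same or adjacent sections for EDAR and SHH, which should locate placodes and confirm that RNA has survived. Second, test the DKK4 probe on human fetal explants grown on filters for about 20 hours at 37°C, in DMEM with 5% fetal bovine serum, 250 ng/mL WNT3A and 500 ng/mL RSPO2. Expect clearly more signal than in vehicle controls, and troubleshoot the probe and stimulation if there is none. If the explants stain while EDAR-positive organoid placodes do not, record DKK4 as below detection and build the time course on EDAR and SHH.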